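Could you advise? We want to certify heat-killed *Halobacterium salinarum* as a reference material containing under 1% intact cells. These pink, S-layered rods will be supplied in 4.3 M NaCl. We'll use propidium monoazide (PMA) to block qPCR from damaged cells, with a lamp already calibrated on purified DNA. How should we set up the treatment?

Most people would first suspect a faulty lamp, but your calibration covers that. What it doesn't test is entry through a cell's covering, and a target that stays shielded looks unaffected. Nematode larvae, for example, stain falsely negative when their cuticle is too little digested to admit antibodies.

Your S-layer probably shields DNA from PMA, which also works poorly in salt. Treated in brine, a fully killed batch can read about 3% intact and fail certification.

You need both an opened S-layer and a long amplicon, around 580 bp. Resuspend in 2 M NaCl, 25 mM KCl and 15% sucrose, where live cells remain intact, and add 5 mM EDTA. After ten minutes, check for rounding in a live control, since heated cells are already round. Then apply 50 µM PMA and illuminate. Accept runs in which live signal is preserved and killed controls fall below 0.1%.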